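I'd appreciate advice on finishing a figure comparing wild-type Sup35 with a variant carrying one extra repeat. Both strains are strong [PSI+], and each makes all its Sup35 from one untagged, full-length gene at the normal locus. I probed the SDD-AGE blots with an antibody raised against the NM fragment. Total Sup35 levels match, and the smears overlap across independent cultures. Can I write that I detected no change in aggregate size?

Yes, you can. Overlapping smears can mislead when cells also express a tagged NM fragment, which can erase a mutation's size effect even at single copy. Your cells make only untagged, full-length Sup35, and NM was merely the antigen for your antibody, so you already have the deciding comparison. Show the lanes side by side, plot their normalized intensity profiles, and include the blot demonstrating equal expression. State the number of independent cultures, and report that the extra repeat caused no detectable change in aggregate size by SDD-AGE under your conditions.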